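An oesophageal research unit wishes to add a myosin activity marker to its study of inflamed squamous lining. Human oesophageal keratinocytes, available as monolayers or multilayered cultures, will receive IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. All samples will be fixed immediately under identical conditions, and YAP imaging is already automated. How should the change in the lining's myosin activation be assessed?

Phosphate loss during handling is a familiar hazard, but prompt, uniform fixation guards against it.

Both convenient options, a simpler culture and an indirect marker, assume that relationships survive a change in tissue organisation. They may not when the molecule of interest works from different attachments in each setting.

Oesophageal monolayers pull on matrix, whereas the lining's upper cells rely on one another. Inflammation could reinforce the former attachment while loosening the latter, so either shortcut might indicate activation where there is a decline.

In epidermal models, this mixture increases myosin light chain phosphorylation in monolayers, soft gels included, and decreases it in stratified tissue within 24 hours. Anchorage is only a proposed cause. Junction disruption and nuclear YAP appear in both, so neither reports the direction.

Whether oesophagus behaves likewise needs testing. Stain the multilayered cultures directly for phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain, establish the untreated pattern, and compare background-subtracted intensity and border continuity layer by layer. Treat monolayers in parallel, normalising each model to its own control, to see whether they diverge.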